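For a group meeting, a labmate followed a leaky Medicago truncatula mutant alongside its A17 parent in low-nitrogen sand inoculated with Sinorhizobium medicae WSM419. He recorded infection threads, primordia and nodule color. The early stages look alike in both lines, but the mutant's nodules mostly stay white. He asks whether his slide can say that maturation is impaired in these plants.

A hasty stage assignment can place a weak allele's defect too early when a poorly matched rhizobium slows the mutant's start. That would be a concern for an early lag with strain 1021. He used WSM419, however, which is highly compatible with A17, and the early stages ran on time. His ordinary reading stands. He should compare the pink proportion per plant between genotypes and present the slide as "Nodule maturation is impaired with WSM419." That claim needs no additional inoculation.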